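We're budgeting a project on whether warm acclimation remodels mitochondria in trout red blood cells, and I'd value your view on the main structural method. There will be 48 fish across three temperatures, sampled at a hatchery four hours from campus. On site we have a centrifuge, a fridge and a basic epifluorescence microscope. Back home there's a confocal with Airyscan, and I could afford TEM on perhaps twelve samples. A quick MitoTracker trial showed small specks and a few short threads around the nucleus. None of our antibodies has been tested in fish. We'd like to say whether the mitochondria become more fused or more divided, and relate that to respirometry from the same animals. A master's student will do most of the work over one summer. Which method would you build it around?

I'd build it around Airyscan stacks of cells stained and fixed at the hatchery. That covers all 48 fish without antibodies, and avoids remodelling during transport.

1. Pilot on spare fish for two weeks. Try fixable MitoTracker Red CMXRos at 50 to 200 nM for 30 minutes, comparing live and fixed cells for signal and shape.
2. Stain washed cells in trout saline at their acclimation temperature, then fix in 4% formaldehyde for 20 minutes. Avoid glutaraldehyde here because it makes red cells strongly autofluorescent.
3. Store them cold and dark, and image about 30 cells per fish within a week, blinded.
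4. Measure mitochondrial number, length and total volume, using fish as replicates and accounting for tank. Fewer, longer, continuous objects at similar volume suggest a more fused state, though they don't establish fusion rates. Don't rely on form factor or aspect ratio, because when mitochondria start as specks, either elongation or budding during fission can raise them.
5. Fix a parallel pellet from every fish in 2.5% glutaraldehyde, then use TEM on four per temperature for cristae and size. Thin sections show connectivity poorly, but comparing the distributions of greatest diameter, from 100 to 150 profiles per temperature, helps check the direction of change. Smaller profiles support division even if the specks look less round.

If the dye fails after fixation, image live on campus, having checked what four hours of transport does. If the specks are too small to measure, report counts and the fraction of cells with threads.

Make a blood smear from each respirometry sample too. Young trout red cells respire faster, so a shift in cell age could masquerade as remodelling.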